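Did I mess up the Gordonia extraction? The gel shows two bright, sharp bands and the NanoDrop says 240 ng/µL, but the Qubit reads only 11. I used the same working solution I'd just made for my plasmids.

No, your extraction looks fine. The working solution you made for plasmids contains the Qubit dsDNA dye, which barely responds to RNA. Two bright, sharp ribosomal bands mean the RNA is intact, and the 11 ng/µL probably reflects a little genomic DNA plus weak signal from the RNA itself.

Make fresh working solution with the Qubit RNA reagent and its own buffer at 1:200, select the RNA program and calibrate with the RNA standards. The Broad Range kit suits this concentration, using 2 µL of sample in 198 µL. If you only have High Sensitivity, dilute an aliquot tenfold first. Expect a result near the NanoDrop figure, often somewhat lower.

If you don't have an RNA kit, the NanoDrop value is good enough to set up reverse transcription, provided 260/280 is around 2.0 and 260/230 is roughly 1.8 or higher. Just use the same method for every sample you're comparing.

There's no need to extract again. If it's going into qPCR, treat it with DNase and include a no-RT control, since even a few percent DNA can give a signal.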